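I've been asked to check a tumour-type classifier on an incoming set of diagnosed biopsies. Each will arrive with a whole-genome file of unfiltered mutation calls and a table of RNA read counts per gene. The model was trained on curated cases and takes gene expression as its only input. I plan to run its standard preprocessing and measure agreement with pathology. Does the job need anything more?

Those mutation files would matter if the model read them. A classifier trained on curated mutations can collapse when given calls that failed quality filters, and a single context-specific artefact can be responsible for most of the damage. In that situation I would filter fully for prediction and test the removal of one class before blaming scattered noise.

This model reads only expression, though. No mutation call reaches it, so deleting any of them would leave every prediction unchanged. The ordinary evaluation is the right one.

I'll match the count tables to the diagnoses, confirm that none of these patients was used in training, and run our usual RNA quality checks. Then I'll use the gene identifiers and normalisation the model expects and score each biopsy with the weights fixed. Accuracy will be the number of correct predictions divided by the number scored, and I'll add a table of predicted against diagnosed types to show where mistakes fall. I'll store the mutation files and go ahead with the expression data as planned.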